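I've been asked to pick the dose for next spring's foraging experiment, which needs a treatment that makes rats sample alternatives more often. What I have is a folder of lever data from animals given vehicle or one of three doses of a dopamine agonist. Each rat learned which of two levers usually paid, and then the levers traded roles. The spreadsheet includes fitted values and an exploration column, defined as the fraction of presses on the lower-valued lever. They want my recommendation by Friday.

I could take the dose that maximises that column, but which presses fill it? After the trade, they will mostly be on the lever the rat used to prefer. A dose that strengthens habit could win, and I'd be recommending nearly the opposite of what they need. Starting the count where the values cross won't rescue me, since habit may run on for dozens of presses.

So I'll draw three dose-response curves. One shows lower-valued presses at the pre-reversal plateau, where habit sides with value. The others show post-reversal presses on the old and new levers, each divided by the trials when that lever was valued lower. The new-lever curve will be sparse and could reflect quick relearning. I want a dose that lifts the plateau curve as well as the later scores.

I'll also refit whole sessions, making the log odds of an old-lever press β times its value advantage plus κ times its advantage in exponentially averaged past choices, with the decay estimated. Falling β would support a dose, whereas rising κ alone would not.

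These checks aren't validated, so I'll try them on simulated habit-only and randomness-only effects. If those look alike, I'll say these data cannot settle the dose.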